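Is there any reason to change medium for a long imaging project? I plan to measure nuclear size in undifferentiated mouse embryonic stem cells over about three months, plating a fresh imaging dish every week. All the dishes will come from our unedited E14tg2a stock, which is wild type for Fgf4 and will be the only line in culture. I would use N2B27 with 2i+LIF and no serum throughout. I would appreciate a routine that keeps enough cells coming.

A hasty answer would see three months without serum, tell you to supplement the medium, and change the conditions of your measurements for no benefit. That advice belongs to Fgf4-mutant cells. Experience with mutant subclones of E14tg2a is that they grow much more slowly in prolonged serum-free 2i+LIF, although the reason is unknown. For them, 10% fetal bovine serum is a workable maintenance default, with withdrawal at least a day before experiments and equal exposure for the controls.

You are growing only the unedited parent, with its Fgf4 intact. That line is routinely kept in serum-free 2i+LIF, and it is not serving as a control for any serum-treated mutant. An ordinary routine will do.

1. Coat your dishes, for example with fibronectin, and keep the coating consistent throughout the project.

2. Prepare N2B27 containing 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF.

3. Thaw the cells, let them recover, and freeze several early vials so that contamination or an incubator failure cannot end the project.

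4. Passage every two or three days, before the colonies become large and crowded.

5. Count at each passage. The harvest divided by the number seeded gives the fold expansion, F. A split of 1:F keeps the stock level, so split no more thinly than that, and carry enough cells to cover the weekly imaging dish as well.

6. Seed every imaging dish at the same density, and image it at the same time after plating with the same microscope settings. Record the passage number with each set of images.

There is no withdrawal day to schedule, because the cells will already be in the medium in which you want to measure them. Keep your serum-free recipe for the full three months.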